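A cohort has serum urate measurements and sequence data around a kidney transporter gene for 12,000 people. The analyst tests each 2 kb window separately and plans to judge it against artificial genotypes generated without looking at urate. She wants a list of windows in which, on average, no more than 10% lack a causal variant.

Build controls that preserve correlations between variants, because those correlations drive the test. Neighboring alleles are inherited together. For standardized dosages with additive effects β and correlations r, variant j has expected marginal slope Σₖ rⱼₖβₖ, which can be large when βⱼ = 0. A fair control, or knockoff, must inherit that borrowed signal. Hidden Markov knockoffs may capture too little, plausibly explaining why even 50-state versions can overshoot the target for common and rare variants alike.

Regression targets the correlations directly and tends to calibrate better. After clustering near-duplicates, fit each dosage sequentially on neighbors outside its cluster and their existing knockoffs. Add shuffled residuals to the fit, making five copies jointly.

Give all six versions the same ancestry-adjusted −log10(p) test. A fair null window produces five knockoff wins per real win, so the estimated false fraction is (1 + K)/(5 × max(1, R)). Here K and R count knockoff and real winners exceeding the remaining scores' median by at least t. Keep real winners at the lowest t giving 0.10 or less.

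Finally, verify fairness by running hundreds of simulated traits with known causes through this generator and test, averaging the false fraction.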